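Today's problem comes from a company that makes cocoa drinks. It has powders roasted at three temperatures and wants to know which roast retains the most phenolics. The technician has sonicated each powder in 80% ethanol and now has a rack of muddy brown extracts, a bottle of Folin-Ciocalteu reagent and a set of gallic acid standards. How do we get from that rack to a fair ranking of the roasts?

Most of you would begin by clearing the extracts, since particles scatter light. But think about what goes in the bin. Even after sonication, fine solids can hold reactive material, and they probably contribute colour if the reagent can reach them. Remove them first, by membrane or by a hard spin, and that contribution is gone.

So change the order. Shake the extract, pipette it cloudy and run the whole reaction. Only then pass it through 0.22 μm nylon, and read promptly at 760 nm. Stagger your tubes so reaction times match, and give standards and blanks the same treatment.

How much is at stake? In cloudy juice, clearing first can cost a fifth to a third of the reading, and the loss varies between samples, so it could reorder our roasts. The evidence is narrow, and cocoa needs its own check. Split an extract from each roast, run both orders and calculate 100 × (1 − cleared first / cleared last). If that percentage is negligible, you may clear first. Either way, remember that Folin also counts reductants other than phenolics.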